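When several things feed one measurement, assigning it all to one of them exaggerates that one. Chemists estimate polymer attached to cellulose from an infrared band. Loose crosslinked particles, trapped when the cellulose is precipitated, give the same band and pass for attached polymer.

Cell biologists estimate maximum sugar breakdown from acid output after blocking respiration. Even sugar-free cells give a reading, probably from overestimated acidification or some unidentified acid, so capacity can be overstated.

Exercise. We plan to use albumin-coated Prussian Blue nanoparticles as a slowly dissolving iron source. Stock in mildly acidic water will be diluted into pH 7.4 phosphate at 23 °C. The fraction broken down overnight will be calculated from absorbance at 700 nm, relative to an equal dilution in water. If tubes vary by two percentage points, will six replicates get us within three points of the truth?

Solution. Replication shrinks scatter but preserves any contribution common to every tube. Breakdown here matches the attached polymer or sugar use, while the response to a new medium matches the trapped particles or background acid. Six tubes would agree nicely on too much breakdown.

Entering pH 7.4 lowers this pigment's band by about 20% within seconds and shifts it blueward. The change is reversible and leaves the particles intact. It cannot be filtered out, so build it into the reference. Read each tube within a minute of mixing into buffer, and calculate percent remaining as 100 × A(later)/A(initial), using buffer-blanked values. Then six replicates should give adequate precision.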